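Anyone imaging calcium would expect a resting cell to give a steady Fura-2 ratio. According to my reading, it needn't. The dye's signals at two excitation wavelengths can bleach unequally, so dividing one by the other produces a slope that passes for changing calcium.

I've also been reading about mice whose preference for sucrose drops after an unfamiliar saline injection. They drink about as much sucrose but more water, probably through stress, which swells the total used to calculate preference. In neither case can I interpret the fraction without seeing both halves.

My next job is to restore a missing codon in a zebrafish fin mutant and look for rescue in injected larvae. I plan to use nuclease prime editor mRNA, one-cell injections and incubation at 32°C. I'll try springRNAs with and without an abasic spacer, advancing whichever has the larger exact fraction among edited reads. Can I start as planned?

I too have a fraction whose lower half responds to my treatment, so it can move while the upper half stands still. Exact alleles are my sucrose, and faulty ones my water. The spacer takes away scaffold-containing errors, lifting the score as a faster-bleaching denominator would. I could believe that repair was efficient, see no rescue, and wrongly doubt the mutation's role.

The plan needs changing. Rescue depends on how many alleles are repaired, and in embryos the spacer doesn't detectably increase that, whatever it achieves in human cells. A pegRNA with a short homology arm gives several times more at the few loci tested. I'll add an end-protected one with about 13 nt of homology and a 10–13 nt primer-binding site, sequence ten embryos per design individually, and advance the guide with the most exact reads per total reads.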